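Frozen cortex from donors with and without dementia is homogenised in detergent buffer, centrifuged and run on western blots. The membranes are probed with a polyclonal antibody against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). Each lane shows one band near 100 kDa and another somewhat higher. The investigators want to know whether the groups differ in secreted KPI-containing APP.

**Should both bands be summed?**

No. The lower one may be immature APP or its relative APLP2, and it can go unrecognised by antibodies specific for the secreted fragments sAPPα and sAPPβ.

**Which signal should be measured?**

Co-probe with cleavage-specific anti-sAPPα, run anti-sAPPβ alongside, and box only the KPI band matching their upper bands. Evidence is limited, so confirm this alignment yourself.

**Does that value demonstrate secretion?**

It does not, because detergent also extracts full-length APP, which migrates similarly. Report pooled APP-KPI, and assess secreted forms with the cleavage-specific antibodies.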